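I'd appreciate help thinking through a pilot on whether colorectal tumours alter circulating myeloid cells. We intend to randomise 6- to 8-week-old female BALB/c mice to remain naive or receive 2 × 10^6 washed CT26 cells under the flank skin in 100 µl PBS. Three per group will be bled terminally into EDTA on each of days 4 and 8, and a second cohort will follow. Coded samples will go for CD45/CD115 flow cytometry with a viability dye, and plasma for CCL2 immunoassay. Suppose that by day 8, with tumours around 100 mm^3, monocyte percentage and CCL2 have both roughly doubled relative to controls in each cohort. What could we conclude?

The controls receive no injection, so the comparison includes the implantation procedure as well as the tumour. Tissue injury can raise CCL2 and mobilise monocytes, but to explain this result, a single needle puncture and 100 µl of PBS would have to sustain a systemic doubling for eight days. Such a minor insult should produce a small response that fades within roughly one to three days. Washing removes most serum protein, the cells are syngeneic, and debris from cells that die on implantation should matter mainly early on. A growing 100 mm³ tumour is a much more plausible continuing stimulus, particularly as CT26 can produce CCL2. The day 4 samples offer a useful check, since an injury response should be waning between the two bleeds.

A second consideration is that monocyte percentage depends on the other leukocytes. For a doubling to arise from the denominator alone, the remaining CD45-positive cells would have to fall by about half. That is unlikely at this modest tumour burden, and CT26 tends to expand granulocytes as it grows, which would if anything dilute the monocyte percentage. Counting beads would establish the absolute change.

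The reasonable conclusion is that subcutaneous CT26 growth raises the circulating monocyte fraction and plasma CCL2 by day 8, reproducibly across two cohorts. This supports the pilot's hypothesis in this model, and the absence of a PBS injection does not materially weaken it. The data would not yet show that CCL2 drives the monocyte rise, whether it comes from tumour or host cells, or that the monocytes are suppressive. A sensible next study would add absolute counts and Ly6C and Ly6G staining, then use CCL2 or CCR2 blockade to test the link.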